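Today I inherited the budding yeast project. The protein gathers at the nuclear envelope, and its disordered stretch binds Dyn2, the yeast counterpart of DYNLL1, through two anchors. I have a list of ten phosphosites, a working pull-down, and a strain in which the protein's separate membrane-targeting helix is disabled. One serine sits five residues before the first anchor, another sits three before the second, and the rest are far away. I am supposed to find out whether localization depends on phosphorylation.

My first thought is ten alanines, but I couldn't interpret a failure. Two of those side chains probably sit in the strands that Dyn2 holds. Replacing them could loosen binding with both anchors intact.

So I need boundaries first. I'll reserve each anchor, at least five residues ahead of it and a couple after, counting doubtful positions as inside. I'm borrowing that window from limited evidence on DYNLL1, so I should check it against Dyn2 structures. Conservative swaps in there aren't automatically safe either.

That gives me four mutants: the eight remote sites together, each nearby serine alone, and the nearby pair. I need the pair because two slight losses could add up to a serious one. All go into the helix-disabled background, since the helix could hide a defect, alongside parent and anchor-disabled controls.

I'll image them and quantify pull-downs with and without kinase activation, watching for partial losses. If binding and localization drop together, I'll compare unphosphorylated wild-type and mutant fragments. Weaker binding there cannot come from missing phosphate.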